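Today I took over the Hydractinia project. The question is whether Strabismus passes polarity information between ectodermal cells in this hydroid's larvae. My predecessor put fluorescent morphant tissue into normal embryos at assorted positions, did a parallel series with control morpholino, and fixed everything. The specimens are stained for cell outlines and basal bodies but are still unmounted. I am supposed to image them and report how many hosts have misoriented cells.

A simple count would mix gene effects with the consequences of surgery. In Clytia, an imperfectly incorporated graft can behave as an aboral pole and turn faraway cells unaided. I don't know whether Hydractinia does this, so my control series will have to help answer that.

Mounting matters first. I'll use spacers, since squashing would erase the bumps I need to see, and collect deep cortical actin stacks alongside ungrafted larvae. Before opening any basal body images, I'll mark grafts that stand proud, make rosettes, or sit inside a smooth collar of lengthened cells. I'll report those separately for each series and judge Strabismus from the level, unmarked ones.

Next I'll map centroid-to-basal-body directions all round each graft. Aboral reversal with normal oral and lateral neighbours would fit core polarity loss, whereas a radial field would send me back to the border. These expectations come from sparse Clytia evidence. I'll also log distance from the oral Wnt3 domain, which could conceal reversal nearby, and check any effect in flat, single-blastomere mosaics.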